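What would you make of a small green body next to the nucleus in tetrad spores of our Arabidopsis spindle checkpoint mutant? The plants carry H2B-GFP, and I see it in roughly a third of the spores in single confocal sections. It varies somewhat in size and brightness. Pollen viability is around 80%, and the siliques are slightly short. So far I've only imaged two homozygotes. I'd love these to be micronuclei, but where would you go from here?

I'd rule out autofluorescence first. Even wild-type Arabidopsis tetrad spores can carry one green autofluorescent dot, which single sections would catch in only some spores. It isn't seen in every lab, so check live nontransgenic tetrads with the same green settings.

Some could still be micronuclei, since lagging chromosomes fit a checkpoint defect, but a third of spores is high against 80% viable pollen, especially as single sections miss small objects. Others may be H2B-GFP aggregates or nuclear lobes cut by the optical plane.

Next, fix tetrads from the mutant and from wild-type siblings carrying the same reporter, stain with DAPI at about 1 µg/ml, and take complete z-stacks at 0.3 to 0.5 µm steps. A micronucleus should contain both DAPI and GFP and be separate from the nucleus in every plane. Green signal without DAPI suggests autofluorescence, or an aggregate if it only appears with the reporter. Organelle DNA gives faint DAPI specks, so insist on both signals. Score about 50 tetrads from each of five plants per genotype, blind.

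If they hold up, make DAPI spreads of meiocytes, ideally without the reporter, and look for laggards at anaphase I and II. Centromere FISH will help distinguish whole chromosomes from acentric fragments, and a second allele or complementation will tie the defect to your gene.

If the bodies prove to be artefacts, do the spreads anyway, because unequal segregation can reduce fertility without producing micronuclei. Compare pollen viability and seeds per silique with the same siblings.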